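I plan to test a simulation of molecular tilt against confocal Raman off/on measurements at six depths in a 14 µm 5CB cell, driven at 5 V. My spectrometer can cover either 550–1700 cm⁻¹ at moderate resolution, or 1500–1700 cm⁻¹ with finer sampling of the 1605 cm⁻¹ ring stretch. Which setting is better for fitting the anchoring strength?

Best answer. Your voltage changes the probe's path as well as the tilt, and anything that affects signal generation can masquerade as the effect you want. In yeast, DTT can seem a weak trigger of membrane recycling, probably because it inhibits the cleavage reaction that reports it.

Here, switching alters the refractive index and so the focus. Depths that lose more light will appear to tilt further, and your fit will absorb that error into the anchoring strength.

Choose the wide window, because it contains the polarisation-insensitive 625 cm⁻¹ band, which shares the optical error. At each depth, polarise along the initial alignment and calculate the 1605/625 intensity ratio with the field off and on. Divide the first by the second, and fit your simulation to that profile.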